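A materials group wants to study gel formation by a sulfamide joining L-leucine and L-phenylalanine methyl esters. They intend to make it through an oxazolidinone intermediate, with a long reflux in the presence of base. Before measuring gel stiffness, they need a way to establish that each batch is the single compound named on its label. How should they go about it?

Most people would first confirm the mass and assign the main NMR peaks, treating the remainder as impurities. To see what that misses, consider how each signal arises.

Mass depends on formula, so inverting a stereocentre leaves it unchanged. NMR shifts and HPLC retention depend on geometry. With two stereocentres, inverting one gives a diastereomer, whose signals may lie beside the main ones or underneath them. Such mixtures can arise by this route in aspartate–glutamate and glutamate–glutamate sulfamides. For leucine–phenylalanine, they are a risk to check.

Neither an extra peak nor its absence can therefore be interpreted until you know where the epimer appears. Make a reference with D-phenylalanine ester, spike it in and adjust the method until it is resolved. Then analyse unspiked crude and purified product. Assuming equal response:

Epimer fraction = epimer area / (epimer area + main area).

If only one diastereomer appears, keep the route. If both appear despite enantiopure esters, try the complete sulfamoyl chloride route, with base-free activation and brief, mild coupling, keeping any hydrolysis at room temperature, and measure again.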